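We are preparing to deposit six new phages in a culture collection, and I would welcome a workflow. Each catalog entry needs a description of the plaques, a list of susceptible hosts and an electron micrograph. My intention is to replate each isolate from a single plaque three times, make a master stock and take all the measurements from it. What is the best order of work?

Put a genome assembly of each master stock ahead of writing its entry. Replating three times feels conclusive, yet it is known to have left two unrelated soil myoviruses in one stock, on a host identified as *Paenibacillus larvae*. Your hosts may or may not give the same trouble, and a mistaken entry would follow the deposit to every user.

Use all the reads in a de novo assembly, with better than 100-fold depth for each genome. Account for every contig with substantial coverage, and check suspect stretches for mixed bases.

Your microscopy can supply supporting evidence. Measure heads and tails on three or more intact particles of each apparent type, looking for distinct size groups. Tail lengths alone cannot decide it, as they can differ by roughly 30% between almost identical phages.

For any mixed stock, attempt regrowth from plaques confirmed to hold one genome each, using a host with neither. Verify the products and redo their measurements. Deposit the single-genome stocks under phage names, and hold the rest back as mixtures.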